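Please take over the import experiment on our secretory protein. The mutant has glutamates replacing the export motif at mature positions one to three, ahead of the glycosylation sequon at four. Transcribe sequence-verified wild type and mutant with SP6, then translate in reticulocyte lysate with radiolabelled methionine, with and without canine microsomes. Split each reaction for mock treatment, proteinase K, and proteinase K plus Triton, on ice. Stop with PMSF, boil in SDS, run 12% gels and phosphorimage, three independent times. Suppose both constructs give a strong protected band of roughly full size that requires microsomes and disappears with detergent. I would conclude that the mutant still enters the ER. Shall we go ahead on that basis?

The conclusion depends on whether anything other than entry into microsomes could produce this pattern of protection. A tightly folded or aggregated product might resist proteinase K, and Triton could loosen such material as well as dissolving membranes. However, that resistance should also appear without microsomes. Protein merely stuck to the outside of the vesicles should be digested or trimmed, making a strong, nearly full-size band unlikely.

Microsomes also modify what they import. Signal cleavage removes roughly 2 to 3 kDa, and one glycan adds back a similar amount, so imported protein may run close to its precursor on a 12% gel. The glutamates lie between the cleavage site and the sequon and could affect either reaction, while their charge could itself alter mobility. This would undermine an argument based on a band shift, but protection requires neither cleavage nor glycosylation. Cleavage also removes the labelled initiator methionine, although a strong protected band would show that enough label remains.

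The digestion has its own side effects. PMSF decays in water, and surviving proteinase K readily attacks proteins as SDS unfolds them. Leaky vesicles would likewise expose their contents. Both faults would destroy a protected band, so neither explains a positive result. Triton might release microsomal proteases, but digestion upon dissolving the membrane would still be consistent with an enclosed protein.

Finally, an export motif acts after translocation, and this system does not reproduce onward traffic. That limits little here, because the claim is only that the mutant still enters, with no assertion about equal efficiency or normal secretion.

None of these risks offers a convincing false positive, so go ahead as planned. A strong band that requires microsomes for protection and is lost with detergent would support, with high confidence, the conclusion that the mutant can still enter the ER.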